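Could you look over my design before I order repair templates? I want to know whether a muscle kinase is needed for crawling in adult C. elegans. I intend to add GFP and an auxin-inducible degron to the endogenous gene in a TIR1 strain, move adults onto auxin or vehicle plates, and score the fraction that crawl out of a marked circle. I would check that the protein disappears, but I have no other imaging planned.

Since you only need the treatment difference, I would order the degron with a short epitope such as HA. You lose live imaging and single-cell fluorescence checks of depletion.

My reason comes from Toxoplasma. In a line carrying an mNeonGreen degron on the kinase CDPK2A, gliding is low before auxin and falls no further after it, although depletion works. The HA version reveals the requirement. Nobody should assume that the masking or the fix carries over to worms, so test your strain directly.

Confirm depletion by immunoblot. Then score the tagged strain and its untagged TIR1 parent, each on auxin and vehicle, in at least three biological replicates of the circle assay. Comparing treatments within the tagged strain alone cannot reveal damage done by tagging.

Keep the strain if its untreated crawling matches the parent's, or if auxin affects it more than the parent, noting that a low baseline may understate the effect. If it starts low and shows no such response, call the result inconclusive and turn to an independent perturbation, such as RNAi.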